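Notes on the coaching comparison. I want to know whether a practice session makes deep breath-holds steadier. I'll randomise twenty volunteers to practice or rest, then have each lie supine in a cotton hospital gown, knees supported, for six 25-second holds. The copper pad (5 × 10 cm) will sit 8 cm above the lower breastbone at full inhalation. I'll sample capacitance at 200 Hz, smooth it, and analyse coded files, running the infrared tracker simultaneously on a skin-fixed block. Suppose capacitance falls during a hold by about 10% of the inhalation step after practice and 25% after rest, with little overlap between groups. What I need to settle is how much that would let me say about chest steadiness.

Let's ask what the pad senses. The body is a conductor, so capacitance falls as the chest beneath it sinks away. Thin, dry cotton contributes little across an 8 cm gap, so we are following the body even if the gown hangs loose.

Now imagine practice did nothing for steadiness. Could we still get 10% versus 25%? Electronic drift or humidity would need to change the signal by about 15% of a full breath within 25 seconds, and preferentially in one randomised group. That is unlikely, and the infrared block wouldn't follow it.

Alternatively, practice might deepen the breath and enlarge our denominator. With identical sag, the inhalation step would need to be about 2.5 times larger, which is implausible when everyone is inhaling deeply. Starting each hold at the same gap also keeps sensitivity comparable, and the tracker gives us both movements in millimetres.

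So we could reasonably say that practice reduced sinking of the lower chest during these holds, and we'd expect the infrared traces to agree. Because capacitance is nonlinear with distance, we should quote the percentages as signal changes and take displacement from the tracker. The conclusion covers the chest surface, without establishing diaphragm or organ steadiness.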